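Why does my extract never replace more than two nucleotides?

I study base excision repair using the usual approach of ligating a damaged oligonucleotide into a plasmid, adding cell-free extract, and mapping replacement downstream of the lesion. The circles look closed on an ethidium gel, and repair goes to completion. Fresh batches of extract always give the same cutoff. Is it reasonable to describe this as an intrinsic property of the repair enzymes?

Not yet, because all your repeats share a relaxed substrate. That is what ligation produces, and ethidium gels barely distinguish it from supercoiled DNA. In Xenopus egg extract, negative supercoiling can take patches over 2 nt from scarcely detectable to more than half of the products, even though topoisomerases are present.

Split your exonuclease-cleaned ligation. Incubate one portion with DNA gyrase and ATP for roughly three hours at 37°C, and mock-treat the other. Phenol-extract and precipitate them, then check topology on an intercalator-free or chloroquine gel. Assay the pair together without pre-cutting the lesion, starting near 150 nM plasmid and 1.5 µg/µl protein. Try a second extract concentration too.

Also test a downstream sequence with less GC, which can lengthen patches, and label the 5′ flank in a separate construct. Downstream mapping misses upstream excision, which is common in egg extract.

Support for the topology effect is still thin, and it seems small in human extracts, so check your own system. Until then, say that the cutoff holds for this sequence on relaxed DNA.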